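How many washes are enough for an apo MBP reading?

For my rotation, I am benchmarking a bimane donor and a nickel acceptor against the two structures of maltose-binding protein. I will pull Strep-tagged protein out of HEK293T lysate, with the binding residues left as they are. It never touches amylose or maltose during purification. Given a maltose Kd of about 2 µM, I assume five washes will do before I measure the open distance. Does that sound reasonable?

A FRET reading in plain buffer reports the open state only if the pocket is empty. MBP from HEK293T cells can stay closed after extensive washing and even ion exchange, probably because it holds a host ligand that leaves far more slowly than maltose. Instead of adding washes, make the W340A mutant so that it can open. Its maltose Kd is roughly 280 µM, so take your closed reading at 10 mM. The bound ligand is an inference from scant evidence, so check that your own sample gives a saturable maltose response of about the expected size.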